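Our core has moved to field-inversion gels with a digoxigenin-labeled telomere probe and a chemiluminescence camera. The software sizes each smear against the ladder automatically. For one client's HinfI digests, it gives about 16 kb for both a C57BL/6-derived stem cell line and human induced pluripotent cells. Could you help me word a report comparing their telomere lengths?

Correct the sizes before writing. However you image them, mouse HinfI fragments include roughly 10 kb of subtelomere, so this line has approximately 6 kb of repeats. The human cells need their own, much smaller deduction and probably have considerably longer tracts.

To refine the mouse deduction, run equal masses of digested, same-background DNA spanning long to short telomeres. Using an unsaturated exposure, regress mean fragment length on total lane signal. Subtract the intercept at zero signal, and report that result with its uncertainty beside the software's value.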